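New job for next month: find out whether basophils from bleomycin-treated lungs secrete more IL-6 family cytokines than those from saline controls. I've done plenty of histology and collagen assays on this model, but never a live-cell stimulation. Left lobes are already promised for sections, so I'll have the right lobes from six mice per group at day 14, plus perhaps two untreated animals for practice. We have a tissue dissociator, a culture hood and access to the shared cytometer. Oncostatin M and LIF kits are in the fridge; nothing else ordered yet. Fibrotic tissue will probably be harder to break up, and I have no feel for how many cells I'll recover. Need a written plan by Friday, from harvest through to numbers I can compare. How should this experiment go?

I'd stimulate sorted basophils, since other lung cells make these cytokines. Yield is the main risk: expect perhaps a few thousand per mouse or fewer.

1. Order digestion enzymes, staining antibodies, IL-3, IL-33, azide-free anti-IgE, anti-FcεRIα (MAR-1) and isotype controls, and an IL-6 kit, your likeliest detectable readout. Confirm sorter access.
2. Perfuse, and tie off the right lobes before fixing the left. Mince and digest in 1 mg/mL collagenase D with 0.1 mg/mL DNase I for 30 to 45 minutes at 37°C, treating both groups identically. Dissociate, strain at 70 µm, lyse red cells and count.
3. Sort live, CD45-intermediate, lineage-negative, CD49b-positive, FcεRIα-positive, c-Kit-negative cells. Keep them cold, since FcεRI staining can activate them.
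4. Plate equal numbers, ideally 2,000 to 5,000 in 100 µL complete RPMI with 10 ng/mL IL-3. Culture with or without IL-33 (20 ng/mL) plus anti-IgE (1 µg/mL). Freeze supernatants at 3 hours, since the LIF response can fade overnight as background rises. Add 24-hour wells if cells allow.
5. Compare pg per 1,000 basophils and basophils recovered, with mouse as the replicate and groups balanced across days.

Take both practice mice through to ELISA, checking sensitivity and volume requirements. If signal is undetectable, use qPCR on sorted cells, which measures expression only. Without a sorter or enough basophils, stimulate 500,000 to one million digest cells for 3 hours with MAR-1 (1 µg/mL, no priming needed) or anti-IgE alone against isotype, accepting that mast cells and bystanders may contribute. Anti-CD200R3 (Ba13) is a risky substitute, as it may release neither oncostatin M nor LIF from lung digests. These responses vary between labs, so confirm stimulus and timing in your practice run.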